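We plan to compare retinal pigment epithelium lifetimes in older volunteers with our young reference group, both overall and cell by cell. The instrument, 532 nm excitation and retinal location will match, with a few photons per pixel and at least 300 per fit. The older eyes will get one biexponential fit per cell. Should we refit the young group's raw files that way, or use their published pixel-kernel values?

Most people would first ask whether the fits have enough photons, but yours will meet the usual minimum. My concern is that the second option changes the analysis along with the group. Error bars calculated within a procedure omit whatever that procedure contributes, so two tight estimates can differ without any biology behind it. Brain imagers meet this with a denoiser that starts randomly: resampling participants from one run conceals how far another run would move the answer.

Your hidden choice is how photons are grouped, and its effect can be systematic. In dim retinal data, per-cell fits can give longer mean lifetimes than kernel fits, possibly because pooling exposes a slow tail that sparse histograms barely sample. Ageing also lengthens lifetimes, so you could exaggerate the age effect while every fit looked good.

Refit the young group. In both groups, sum raw histograms within complete cells, omit the one-pixel borders, and fit by maximum likelihood. The offset isn't found everywhere and can depend on photon count and estimator, so also run kernel fits on both groups and report the paired differences. For the cell-by-cell work, use phasor coordinates, the normalised cosine and sine sums of each decay. Individual fit components repeat poorly even after pooling, so report those only as image averages.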